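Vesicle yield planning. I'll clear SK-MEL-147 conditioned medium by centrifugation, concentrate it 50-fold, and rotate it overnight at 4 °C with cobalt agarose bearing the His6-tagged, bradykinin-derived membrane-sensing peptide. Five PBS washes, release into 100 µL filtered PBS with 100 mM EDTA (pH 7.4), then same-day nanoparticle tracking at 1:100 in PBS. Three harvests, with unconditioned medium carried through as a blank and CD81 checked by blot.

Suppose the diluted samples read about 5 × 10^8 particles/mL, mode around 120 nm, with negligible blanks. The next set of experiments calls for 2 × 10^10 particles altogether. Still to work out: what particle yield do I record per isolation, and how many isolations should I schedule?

I'll follow the vesicles from the medium to the count. Some are lost in clearing, some stick to the concentrator, some escape capture or wash away, and some stay on the beads. All those losses precede the measurement, so they are already included. The reading of 5 × 10^8 per mL, multiplied by 100, gives 5 × 10^10 per mL in the eluate, and 0.1 mL of that holds 5 × 10^9 particles.

Could release have turned the vesicles into fragments or clumps? EDTA works by stripping cobalt from the resin, and at neutral pH it does not dissolve bilayers. The added osmotic load may shrink vesicles somewhat, and peptide may remain attached, but extensive aggregation should give larger particles and a heavy tail. A 120 nm mode fits ordinary small vesicles, so I see no reason to discount the count. The negligible blanks also argue against medium particles or resin debris contributing much, and CD81 would support vesicle identity.

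What remains is material lost after elution. Making 1 mL of tracking dilution uses 10 µL, and a blot might use roughly another 10 µL, leaving about 4 × 10^9 particles if I check every preparation both ways. If the next experiments involve live cells, the EDTA and cobalt need removing, and I would recount after that exchange because its recovery isn't included here.

I would record about 5 × 10^9 particles per isolation. Four isolations at this scale give the nominal 2 × 10^10 with nothing spare, so I would schedule five to cover those characterization aliquots, adding more only if a later cleanup step requires it.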